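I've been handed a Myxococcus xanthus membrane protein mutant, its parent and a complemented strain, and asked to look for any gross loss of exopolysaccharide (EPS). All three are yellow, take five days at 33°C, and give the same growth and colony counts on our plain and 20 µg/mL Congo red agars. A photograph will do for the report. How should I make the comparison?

A stray second mutation is the familiar worry, but the complemented strain covers that. I pause longer over raising cells on a stain, because living specimens can respond to what labels them. Plant mitochondria can look longer with MitoTracker Red, possibly because it disturbs their membrane voltage.

With Congo red, the danger is that an envelope mutant grows badly and looks pale despite normal EPS. For that to happen, the dye has to reduce growth or survival. These strains grow and form colonies equally well with it and without it, so toxicity is an unlikely explanation for any pallor on our plates.

I'll use the ordinary assay, spotting equal inocula on our Congo red agar beside the usual EPS-negative control and photographing on day five. A pale mutant with a red complemented strain would support reduced EPS.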